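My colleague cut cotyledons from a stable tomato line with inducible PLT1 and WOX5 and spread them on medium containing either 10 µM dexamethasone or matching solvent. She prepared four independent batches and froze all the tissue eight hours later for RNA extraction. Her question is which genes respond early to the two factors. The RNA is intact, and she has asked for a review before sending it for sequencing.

The induction is suitable, and she should go ahead. Putting dexamethasone throughout the medium causes trouble when these tomato lines are cultured for weeks to obtain plants. Numerous embryo-like structures then form and get stuck at the globular stage, which is why regeneration calls for a dexamethasone-loaded alginate bead on top of the leaf.

Her tissue was frozen at eight hours. No embryos had formed, and none will need to mature, so that later arrest has no bearing on her measurement. Broad exposure actually serves her purpose. A bead would induce only a small area, and RNA from the remaining tissue would dilute the response she wants to detect.

She should confirm induction by qPCR on an aliquot, prepare treated and control libraries together, and compare dexamethasone with solvent while including batch in the model. The matched controls account for cutting and solvent exposure. She can report the resulting genes as early responses to PLT1 and WOX5 induction, without claiming that they predict successful plant recovery.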